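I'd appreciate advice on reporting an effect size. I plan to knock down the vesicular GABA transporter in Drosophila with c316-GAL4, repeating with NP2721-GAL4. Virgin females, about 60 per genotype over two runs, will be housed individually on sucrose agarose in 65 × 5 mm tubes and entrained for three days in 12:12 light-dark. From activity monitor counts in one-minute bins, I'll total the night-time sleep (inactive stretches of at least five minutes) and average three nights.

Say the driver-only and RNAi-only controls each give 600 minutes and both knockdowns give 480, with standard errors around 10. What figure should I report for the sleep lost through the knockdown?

If this figure turned out wrong despite well-behaved controls, I would look first at the conversion of beam crossings into sleep. A fly feeding or grooming away from the beam is scored as asleep, and a knockdown that changed where or how flies move would change that error. To explain your result, though, it would have to shift two hours a night with both drivers. That is unlikely in standard tubes, where awake flies usually cross the beam within five minutes. Counts per waking minute will show any gross locomotor change.

The parental controls also cannot tell you which cells are responsible. Both drivers label DPM neurons along with other cells. Their agreement makes a driver-specific effect less likely, and this affects the anatomical attribution more than the size of the loss.

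Since both controls agree, there is no ambiguity about the baseline. Report about 120 minutes less sleep per 12-hour night for each driver, a 20% reduction from 600 minutes. Each comparison with a control has a standard error of about 14 minutes, giving a 95% confidence interval of roughly 90 to 150 minutes. Describe it as night-time sleep in virgin females, defined by five minutes of inactivity.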